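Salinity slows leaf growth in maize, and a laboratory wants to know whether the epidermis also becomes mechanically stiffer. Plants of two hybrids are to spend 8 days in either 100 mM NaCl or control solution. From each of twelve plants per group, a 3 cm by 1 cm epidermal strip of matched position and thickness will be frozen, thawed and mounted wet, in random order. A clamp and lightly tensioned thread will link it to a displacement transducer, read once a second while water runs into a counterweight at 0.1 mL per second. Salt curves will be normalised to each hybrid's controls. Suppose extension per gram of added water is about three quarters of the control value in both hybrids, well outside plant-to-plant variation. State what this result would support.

Let's follow one strip. For eight days its cells build walls with or without salt stress. Then we freeze and thaw it, the membranes rupture, and turgor disappears. Have we lost the state we care about? We have lost the living cell's control of growth, but the cellulose, matrix and cross-links laid down over those days largely remain. Ice may do some damage, but both groups experience it, and removing turgor helps us by keeping differences in water status from posing as differences in wall stiffness.

Next the strip is clamped and feels the thread tighten. Could that use up some extension before we start recording? It could, and since walls stiffen as they stretch, a heavy preload would distort the slope. To create our result, though, it would have to take a substantial share of the working load and affect the salt strips preferentially. A light tension is roughly a gram or less, applied alike to matched strips, while we add six grams every minute. It mainly removes slack and shifts the starting point.

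Now the load rises, and the strip stretches, creeps a little and begins to lose water. We reach 30 grams in five minutes, so a strip mounted wet has limited time to dry. Every strip sees the same loading rate, and random order spreads any waiting time across the groups. Neither drying nor creep is likely to manufacture a consistent 25 percent gap.

The result would therefore support the conclusion that salinity makes the epidermis mechanically stiffer in both hybrids. With matched dimensions, three quarters of the extension per gram means about one third greater apparent stiffness at this loading rate, with a similar relative response in each hybrid. That is consistent with wall stiffening contributing to slower leaf growth, although it does not establish that causal link.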